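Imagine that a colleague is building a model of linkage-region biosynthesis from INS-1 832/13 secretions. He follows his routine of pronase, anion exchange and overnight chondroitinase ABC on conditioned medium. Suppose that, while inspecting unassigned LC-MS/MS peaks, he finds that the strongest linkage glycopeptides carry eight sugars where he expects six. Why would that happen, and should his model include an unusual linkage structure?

Repeat the preparation with benzonase, heat inactivation and three water washes on a 10 kDa filter before adding the lyase. Nucleic acids co-purify with these chains and can inhibit chondroitinase ABC, leaving mainly octasaccharides despite overnight incubation. The combined cleanup restores digestion, although heating and washing may share the credit with the nuclease. How large the shift gets probably depends on nucleic acid load and lyase dose.

He should search six to fourteen sugars, since a hexasaccharide list misses any longer survivors, and should not model the present octasaccharide excess as biology.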